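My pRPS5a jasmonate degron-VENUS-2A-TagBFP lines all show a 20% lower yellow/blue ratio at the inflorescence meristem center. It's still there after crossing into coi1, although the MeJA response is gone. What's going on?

Most likely it's the reporter's own baseline: pRPS5a-driven VENUS-2A-TagBFP reads lower at the inflorescence meristem center even without a degron. Since your dip survives in coi1, it's very unlikely to reflect jasmonate signaling. The cause is unknown, though TagBFP outlasting VENUS in slowly dividing cells is one possibility.

1. Image degron-free and mutated degron versions alongside the sensor, checking meristem expression since controls can be silenced. A matching center/periphery ratio points to the reporter itself, while a deeper sensor dip in coi1 suggests COI1-independent degradation through the degron.
2. Rule out optics by comparing only L1 nuclei in upright and tilted apices. Blue fades faster with depth, making the flanks read high, so a dip that moves with tilt is optical.
3. Inspect each channel. Higher central blue with fairly flat yellow would fit turnover, without proving it.

Meanwhile, divide wild-type ratios by coi1 ratios zone by zone, using siblings imaged together, to estimate the COI1-dependent signal. This assumes the same bias in both. Claim higher central signaling only if the wild-type dip is convincingly deeper.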